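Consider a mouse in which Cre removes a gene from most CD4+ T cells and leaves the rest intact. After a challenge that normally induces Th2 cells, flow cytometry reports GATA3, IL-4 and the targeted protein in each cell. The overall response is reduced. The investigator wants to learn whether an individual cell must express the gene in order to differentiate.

A hasty analysis would find deleted and intact cells equally impaired and wrongly rule out an intrinsic requirement. To see why, follow how the measurements arise.

A cell differentiates when it has both the internal machinery and enough IL-4. Much of that IL-4 comes from other differentiating cells. If the gene belongs to the machinery, widespread deletion also removes much of the supply. Deleted cells then lack machinery, intact cells lack signal, and both score low. You can detect this shared failure only by comparing intact cells with those of separate, equally challenged controls.

An informative experiment must therefore restore the supply while keeping mutant cells present. Mixed bone marrow chimeras do this. With mutant share m and deletion efficiency d, the deleted fraction is md, leaving 1 − md competent. For d = 0.8, moving m from 1 to 0.5 raises competence from 20% to 60%. The procedure follows.

1. Transplant equal amounts of CD45.2 mutant and CD45.1/CD45.2 control marrow into irradiated CD45.1 hosts. Prepare control-only chimeras too.
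2. Wait a minimum of eight weeks, then challenge.
3. Select live single CD4+ T cells and separate the donors, discarding host events. Stain for the targeted protein, since escapers dilute the mutant phenotype.
4. Record each donor's GATA3+ IL-4+ frequency. Add the GATA3-high to GATA3-low ratio and IL-4 within each gate to distinguish differentiation from cytokine output.
5. Verify a robust control donor response against the control-only group. Everything depends on this, so lower m if it is weak.
6. Test the donor difference, paired within mice.

Impaired mutants beside responding controls establish an intrinsic defect. Two normal responses point to the environment, and two poor responses leave the question open. Culture cannot substitute, because added IL-4 may bypass the requirement.

Evidence for this account is narrow, and IL-4 shortage remains unproven. Genotype sorted escapers to check that they really are intact.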